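At a glance, I'd have taken a slow glutathione assay to mean that the blood contained little oxidised glutathione. But extracting a protective reagent with dichloromethane can itself halve the rate, probably because some solvent stays behind and inhibits the assay enzyme. Octanol, which hardly enters water, largely avoids this.

My other reading concerned rapid Nanopore sequencing. Pipetting more DNA extract to reach the recommended mass can worsen the library, since one kit's elution buffer reportedly inhibits preparation, possibly through azide. The evidence is thin, but the advice is to cap the volume.

Both tell me to ask what else a preparation hands to the next step.

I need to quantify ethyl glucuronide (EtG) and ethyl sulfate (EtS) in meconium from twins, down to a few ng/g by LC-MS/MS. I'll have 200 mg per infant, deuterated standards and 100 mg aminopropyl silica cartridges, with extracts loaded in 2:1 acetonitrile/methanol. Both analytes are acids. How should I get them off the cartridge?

Choosing by pKa would ignore meconium's own constituents, my equivalent of the stray solvent and buffer. Methanol with 5% ammonium hydroxide brings heavy interference, and methanol with 5% formic acid releases impurities alongside EtG. Either would probably cost signal, and I might call one twin negative when both are positive. Using less extract would sacrifice analyte, so changing solvent is the closer precedent.

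Neither reading could tell me which solvent. It is a fact of this system that ammonia in acetonitrile removes EtS and leaves the rest, after which impurities yield to weaker acid than EtG does.

After a methanol wash and drying, I'll collect EtS in 1 mL of 5:95 ammonium hydroxide (25% stock)/acetonitrile. I'll discard 1 mL washes of 1% formic acid in methanol and then plain methanol. Once the bed is dry, I'll take EtG off with 1 mL of 3% formic acid in methanol and evaporate each fraction on its own.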